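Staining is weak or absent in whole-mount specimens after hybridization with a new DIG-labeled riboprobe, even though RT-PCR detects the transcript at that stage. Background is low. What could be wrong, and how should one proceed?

With a new probe and low background, suspect the probe first, followed by tissue access and low transcript abundance. The quickest way to separate these is to run it beside a proven probe for the same stage and tissue, including specimens where your gene should be strongly expressed. If only the new probe fails, concentrate on points 1, 3 and 4.

1. The probe may be the wrong strand, degraded or poorly labeled. Confirm insert identity and orientation by sequencing, and check the linearization site and polymerase. Look for a discrete product on a gel, and compare DIG incorporation with a working probe by dot blot. Remake it if necessary, aiming for about 0.5 to 1 kb.

2. Reagents may not reach the tissue, particularly in older specimens or ensheathed structures such as notochord. Cut some fixed specimens open and look for staining at the cut. Avoid overfixation, and titrate proteinase K, starting at 10 µg/ml for 5 to 30 minutes according to age.

3. The transcript may be scarce or thinly spread, since RT-PCR detects far less than an in situ can. Check its level by qPCR with a no-RT control. Raise the probe to about 1 µg/ml, pool two or three nonoverlapping probes, and develop for one to three days with fresh substrate. Your low background leaves room for this.

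4. Stringency may be too high for a short, AT-rich or cross-species probe. Lower the hybridization and wash temperatures by about 5°C, and omit any RNase step.

5. If the proven probe also fails in opened specimens, check detection and sample RNA. A little antibody added to substrate should produce color within minutes. Remake the pH 9.5 buffer and fix fresh specimens.

Keep a sense control alongside as you push sensitivity, so you can recognize background. If a verified probe still gives nothing, move to sections, or to HCR or RNAscope, and use qPCR on dissected regions to find where to look.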